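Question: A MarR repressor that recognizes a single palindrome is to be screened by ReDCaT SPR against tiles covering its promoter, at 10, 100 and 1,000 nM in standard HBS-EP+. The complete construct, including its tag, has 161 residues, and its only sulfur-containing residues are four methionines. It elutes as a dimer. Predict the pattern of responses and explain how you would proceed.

Model answer: SPR reports mass, so one should ask whether the binding units could become joined. Linked units can inflate responses until targets and non-targets are indistinguishable. In buffer without reductant, a MarR repressor with even one cysteine per monomer can give strong signals on every tile, probably through disulfide-linked multimers, with specific sites emerging only on reduction.

That route needs a thiol. This construct has no cysteine, and methionine cannot form disulfides, so standard HBS-EP+ is suitable and no DTT is needed.

Tiles containing the whole palindrome should give concentration-dependent responses above the others. I would subtract the reference and normalize to Rmax, calculated as captured DNA response × (dimer mass/probe mass) × 0.78. Positive tiles should approach 100% at saturation, and I would truncate and align them to define the site.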